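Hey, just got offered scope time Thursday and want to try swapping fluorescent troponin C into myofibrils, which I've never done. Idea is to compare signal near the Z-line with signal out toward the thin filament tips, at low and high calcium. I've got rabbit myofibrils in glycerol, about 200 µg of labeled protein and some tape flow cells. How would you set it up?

I'd exchange in the flow cell and image in rigor first, since unrestrained myofibrils with ATP collapse at high calcium. Wash out the glycerol, let them settle on polylysine-coated coverslips and rinse away loose ones.

Extract native TnC with 5 mM EDTA, 10 mM Tris, pH 8, for about 10 minutes at room temperature. Return to rigor buffer containing magnesium, block with 1 mg/mL BSA, then add 0.1 mg/mL labeled TnC at pCa 4.5 for 15 minutes and wash well. A 20 µL channel uses just 2 µg, so try 5, 10 and 20 minute extractions before Thursday, plus an unextracted control.

Image the same myofibrils at pCa 9, 4.5 and 9 again in EGTA-buffered solutions, keeping settings fixed. The return reveals bleaching or protein loss. Use a 100x oil objective, locate Z-lines by phase contrast, and compare background-subtracted tip to Z-line ratios in 10 to 20 myofibrils.

Partial exchange in rigor can put more TnC in the I-band, near the Z-line, probably because the crowded overlap zone is harder to enter. This varies between preparations, so check each myofibril's pattern at pCa 9 and divide its high-calcium ratio by that baseline ratio.

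Choose your longest sarcomeres, ideally 2.7 µm or more, so opposing tips are resolved. Rigor heads themselves activate the overlap zone and can favor TnC binding there, so extra brightness at either end doesn't alone demonstrate a calcium effect. If you need cycling heads, use ATP with myofibrils held at both ends.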